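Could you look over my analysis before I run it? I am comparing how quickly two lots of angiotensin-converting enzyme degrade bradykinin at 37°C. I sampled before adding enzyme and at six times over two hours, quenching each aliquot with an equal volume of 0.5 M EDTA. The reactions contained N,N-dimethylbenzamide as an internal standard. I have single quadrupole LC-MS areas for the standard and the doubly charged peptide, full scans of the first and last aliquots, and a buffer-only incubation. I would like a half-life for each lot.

Your substrate is bradykinin, which has no methionine, cysteine or tryptophan, and that keeps the analysis simple. With a readily oxidized peptide, a large share can gain oxygen during the incubation and leave the monitored mass without being cut. Those forms then have to be recorded and added to the parent. Bradykinin has no residue that oxidizes readily under these conditions, so the parent ion you recorded is the right measure.

1. Integrate the doubly charged peptide, near m/z 530.8, and the internal standard in every run. Keep the integration settings the same for both lots.

2. Calculate R(t) = bradykinin area / internal standard area for each aliquot.

3. Convert to percent remaining as 100 × R(t)/R(0), using each reaction's own sample from before enzyme addition.

4. Compare the first and last full scans. Loss of parent should come with the appearance of shorter fragments, which confirms cleavage. If the parent falls and no fragments appear, investigate adsorption to the tubes or vials before fitting anything.

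5. Check that the ratio in the buffer-only incubation stays level. A decline there points to a handling loss or contamination that needs fixing.

6. Where the peptide declines, fit percent remaining = 100 × exp(−kt), check that the curve follows the points, and calculate the half-life as 0.693/k. If a lot gives no decline, report no detectable cleavage in two hours and leave it without a fitted value.

7. Compare the two rate constants at the same enzyme and starting peptide concentrations, ideally with replicate reactions to show the uncertainty.

You do not need extra ion channels or new injections to get these half-lives. Go ahead with the areas you have.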